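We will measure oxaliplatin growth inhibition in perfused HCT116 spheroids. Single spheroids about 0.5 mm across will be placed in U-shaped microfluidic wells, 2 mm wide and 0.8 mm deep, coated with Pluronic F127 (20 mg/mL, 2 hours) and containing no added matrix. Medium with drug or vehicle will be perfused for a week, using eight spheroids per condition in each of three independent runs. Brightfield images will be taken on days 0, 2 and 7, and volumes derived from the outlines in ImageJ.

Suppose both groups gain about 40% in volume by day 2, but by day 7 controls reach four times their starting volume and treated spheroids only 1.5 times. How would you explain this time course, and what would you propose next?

The time course suggests delayed growth inhibition. Oxaliplatin must penetrate the spheroid and form DNA adducts before arrest develops, and damaged cells can continue enlarging meanwhile. After day 2, treated spheroids gain only about 7%, while controls nearly triple.

Could flattening or altered packing create this gap? A fourfold volume increase takes the diameter to roughly 0.8 mm, well within the 2 mm width and only just reaching the well depth. Pluronic prevents attachment, there is no matrix to invade, and HCT116 spheroids are normally compact. Explaining a 2.7-fold difference would require gross flattening or loosening confined to controls, which these conditions do not favour. Modest packing changes would only adjust the size of the effect.

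The reading therefore holds: oxaliplatin nearly halts net growth after a lag, leaving final volume about 62% below controls. Next, I would run a dose series with daily imaging, stain for EdU incorporation and cleaved caspase-3 on days 2 and 7 to distinguish arrest from death, and wash out the drug to test for regrowth.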